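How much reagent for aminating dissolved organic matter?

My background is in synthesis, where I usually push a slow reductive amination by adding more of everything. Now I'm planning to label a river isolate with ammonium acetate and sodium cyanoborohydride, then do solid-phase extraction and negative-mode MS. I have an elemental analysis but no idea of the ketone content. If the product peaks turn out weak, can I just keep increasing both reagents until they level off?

Best answer: They might go down instead. Suwannee River organic matter can lose around half its nitrogen-containing signal at five times the recommended dose, so weak peaks don't tell you which way to adjust. Whether that reflects poorer formation or poorer recovery and detection is an open question, and your isolate needs its own check.

Base the amounts on oxygen, using 10 equivalents of acetate and 2 of cyanoborohydride. A portion with 0.050 mmol of oxygen gets 38.5 mg and 6.28 mg.

Just once, set up two vials each at 0/0, 2/0.4, 10/2 and 50/10 for 48 hours. Add two at 10/2 that you boost to 50/10 immediately before working them up. The acid step belongs in a hood because of hydrogen cyanide. Check pH before extracting, and look at extracted nitrogen per carbon as well as nitrogen-containing signal.

If 50/10 ties or wins, use the least reagent that gets you the maximum. If it loses and the boosted vials do too, try desalting or resetting the pH, then rerun. If it's the only loser, stick near 10/2 and give the reaction more time.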